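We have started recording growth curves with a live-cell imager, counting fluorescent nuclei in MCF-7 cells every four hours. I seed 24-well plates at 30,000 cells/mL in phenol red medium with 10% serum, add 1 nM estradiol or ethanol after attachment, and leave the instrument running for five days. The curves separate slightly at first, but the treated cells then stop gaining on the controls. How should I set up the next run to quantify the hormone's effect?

Pause the imager once a day for a complete medium change, and start with fewer cells, around 10,000 per mL. An undisturbed plate collects secreted factors that support growth while weakening the estradiol response, whichever instrument measures it. Your fading effect fits that explanation and does not establish saturation by serum estrogen. Spiking in more hormone or topping up would leave the factors in place.

After overnight attachment, empty a few wells at a time and promptly add warm, fresh medium, premixed with 1 nM estradiol or equivalent ethanol, down the side. Repeat for all wells every 24 hours. Compare images before and after each change to distinguish dislodged cells from the slower control growth that replacement can cause.

At each time point, divide the background-corrected treated count by that of the corresponding vehicle. The evidence mostly concerns three-day metabolic assays, so validate your five-day run against unchanged wells at two densities. Use a density and duration at which the response holds and the cells still have room to grow.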